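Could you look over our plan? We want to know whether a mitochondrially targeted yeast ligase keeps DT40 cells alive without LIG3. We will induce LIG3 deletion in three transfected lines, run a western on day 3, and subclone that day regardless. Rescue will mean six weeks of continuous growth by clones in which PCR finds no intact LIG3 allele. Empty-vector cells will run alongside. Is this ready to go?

Your western made me pause, because seeing a protein is often taken to mean that it still works. After LIG3 deletion in DT40, the band can persist although ligation in extracts collapses by days 2 to 3. Labs differ on this, so anyone timing a repair experiment should check plasmid joining in whole-cell extracts, which mainly reports LIG3.

To mislead you, though, the band would have to decide something. Your subcloning date is fixed, and your verdict rests on genotype and six weeks of growth. By then, division will have diluted away any enzyme inherited from before the deletion. You may well see a band on day 3, but it cannot change which clones count as rescued. Run the plan as written.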